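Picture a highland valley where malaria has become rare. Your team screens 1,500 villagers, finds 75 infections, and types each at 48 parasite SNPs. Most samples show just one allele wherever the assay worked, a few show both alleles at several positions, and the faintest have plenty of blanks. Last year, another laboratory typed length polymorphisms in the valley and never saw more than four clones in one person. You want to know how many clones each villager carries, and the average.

Most people would open THE REAL McCOIL, choose the categorical method, and set maxCOI to 20, trusting homozygous samples to rule out large values. Unfortunately, in a place like this, a single-clone sample with no heterozygous calls can come back near that ceiling. The vulnerable ones have lots of blanks or lots of minor alleles. Most estimates will be right, but it takes only a few such errors to lift an average that is close to one.

So use what the other laboratory learned. Set maxCOI to four, and start M0 at four or below.

Then ask whether each answer makes sense. With m unrelated clones and allele frequency p, expected heterozygosity is 1 − p^m − (1 − p)^m, averaged over the called loci. At a frequency of one half, just two clones should make half the loci heterozygous. Fifteen clones with none is absurd.

This warning comes from simulations, and the cause is unsettled, so try other ceilings and starting values yourself. If someone sits at four with heterozygosity that demands more, lift the ceiling.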